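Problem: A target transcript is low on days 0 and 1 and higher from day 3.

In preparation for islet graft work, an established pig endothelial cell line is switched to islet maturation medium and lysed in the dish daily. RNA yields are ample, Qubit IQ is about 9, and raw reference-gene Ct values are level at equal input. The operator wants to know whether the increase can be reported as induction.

Degradation can imitate induction when early harvests contain more RNase than later ones. This happens in fresh islet preparations, probably through acinar carryover, and because IQ can miss the damage, those samples require electrophoresis. An endothelial line has no acinar cells to lose, and the level reference values give no sign of template loss. Analyze the run normally. After confirming primer efficiencies near 100%, calculate 2^(-ΔΔCt) against day 0 and report induction if independent cultures agree. Note that RNA quality was scored by IQ without electrophoretic confirmation.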